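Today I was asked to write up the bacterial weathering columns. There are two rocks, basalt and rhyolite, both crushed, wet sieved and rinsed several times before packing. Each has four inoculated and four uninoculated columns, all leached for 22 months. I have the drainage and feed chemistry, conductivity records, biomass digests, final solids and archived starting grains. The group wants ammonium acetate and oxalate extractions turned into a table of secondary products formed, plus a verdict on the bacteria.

I need to settle the reference first. The archived grains are tempting, but they probably retain reactive fines and fracture surfaces that the columns have lost. Despite the rinsing, they could out-yield the weathered grains, particularly for basalt. Subtracting them would give me new material minus vanished extractability, which may be negative. Skipping the subtraction would count primary rock as product. The role of crushing is an inference, and I have no correction factor to borrow.

First, I will put archived and final solids through an identical extraction. Moles per column will be (extract molarity − reagent blank molarity) × litres of extract × column dry mass / subsample dry mass.

Second, my table will show starting and final pools next to each other, headed "acetate-extractable" and "oxalate-extractable". Their difference will be "net change in extractability", with a note that negative entries are compatible with precipitation.

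Third, and most important for the verdict, I will compare inoculated with uninoculated replicates within each rock. They share 22 months of leaching, so their difference gives the relative bacterial effect, though not the absolute amount formed.

Fourth, minimum element release gets its own table, calculated as cumulative drainage export minus feed inputs plus biomass uptake. I must keep negative extractability changes out of it, or I will erase dissolution that really happened.

Fifth, I will plot conductivity over time. An early pulse would fit the loss of very reactive material. Solids collected after it might be a better baseline in a future run, but that idea is untested and would overlook the earliest precipitates.

Finally, I will inspect grain surfaces and check extract element ratios against the primary minerals and glass. Supersaturation alone will not establish precipitation. If nothing independent turns up, I will tell the group that secondary formation is unresolved and that the final pools only cap the secondary material these reagents recover.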